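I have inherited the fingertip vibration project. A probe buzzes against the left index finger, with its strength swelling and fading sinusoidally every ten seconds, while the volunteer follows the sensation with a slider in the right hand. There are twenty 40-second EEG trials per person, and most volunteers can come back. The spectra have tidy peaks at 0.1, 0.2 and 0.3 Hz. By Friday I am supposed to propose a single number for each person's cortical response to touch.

The slider hand is working on the same ten-second cycle as the probe. Activity from judging and moving will therefore land in the very bins I would normally add up. Continuous rating can raise the harmonics while hardly changing the fundamental, so a sum might count slider work as touch. My number will come from 0.1 Hz alone.

I need to book repeat sessions with identical vibration and no rating, high-passed at 0.02 Hz or lower. A harmonic earns a place only if it remains there, and I will take its size from those sessions. Until then, even the fundamental is provisional.

Each swell might also evoke a brief deflection that imitates an oscillation by recurring. I will inspect the waveforms and remove such transients the same way everywhere. Then I will average single-trial log power and subtract the mean at 0.075 and 0.125 Hz from the value at 0.1 Hz.

Unless scores exceed zero across volunteers and phase coherence beats chance, I will report no reliable response. The evidence for this rating effect is thin and concerns other senses, so the repeat sessions must settle it for vibration.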